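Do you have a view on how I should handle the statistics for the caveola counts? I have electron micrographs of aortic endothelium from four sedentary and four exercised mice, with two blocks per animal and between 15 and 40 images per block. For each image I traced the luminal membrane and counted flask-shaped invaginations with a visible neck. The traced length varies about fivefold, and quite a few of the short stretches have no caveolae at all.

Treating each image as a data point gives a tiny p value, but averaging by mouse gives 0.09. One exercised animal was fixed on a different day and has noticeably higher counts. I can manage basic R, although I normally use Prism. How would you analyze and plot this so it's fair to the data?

Treat the mouse as the experimental unit, because exercise was assigned to mice. The tiny p value comes from counting related images as independent, and 0.09 is much closer to the real strength of your evidence.

For each mouse, divide total caveolae by total traced length to get caveolae per µm. This is better than averaging image densities, which gives short, noisy stretches too much weight. Keep the zeros, since they are expected on short stretches. Compare the four values per group with Welch's t test in Prism, and report the difference with its 95% confidence interval. Avoid Mann-Whitney, which can only reach significance here if the groups do not overlap at all.

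If you also want to describe variation between blocks and animals, use a negative binomial mixed model in R, with one row per image and unique mouse IDs:

`glmmTMB::glmmTMB(count ~ group + offset(log(length_um)) + (1|mouse/block), family = glmmTMB::nbinom2, data = d)`

Exponentiating the group coefficient gives the density ratio. Its default p value can be optimistic with eight animals, so I would keep the simple test as the primary analysis.

Keep the mouse fixed on a different day, and also report the result without it. With only one animal on that day, you cannot separate fixation from biology. Have someone check coded images for preservation, as fixation and vessel distension can affect caveola counts. Exclude it only for a technical fault that would disqualify any animal.

Plot each mouse as a large point, with its two block values as small, pale points, and show the group means. Give the odd animal a different symbol.

If the interval spans both no change and a worthwhile increase, call the result inconclusive. More images will help little. To settle it, use the variation between mice to size a new cohort, fix both groups together, and count blind.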